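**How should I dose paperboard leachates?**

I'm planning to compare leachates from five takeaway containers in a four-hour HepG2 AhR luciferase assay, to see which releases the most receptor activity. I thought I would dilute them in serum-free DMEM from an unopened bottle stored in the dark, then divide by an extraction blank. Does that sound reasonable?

I'd change the diluent. Serum-free DMEM itself gives around 200–300 times the PBS reading in at least one HepG2 AhR line, dark storage notwithstanding, which could bury weak leachates. Adding 10% FBS reduces this unpredictably.

Replace the medium with leachate diluted in calcium- and magnesium-free PBS, and run a parallel set in 100% adult human serum. Both lower the background. Give each its own extraction blank and known agonist. Since the order can reverse between fluids, rank your containers only where both sets and CYP1A1 mRNA agree.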